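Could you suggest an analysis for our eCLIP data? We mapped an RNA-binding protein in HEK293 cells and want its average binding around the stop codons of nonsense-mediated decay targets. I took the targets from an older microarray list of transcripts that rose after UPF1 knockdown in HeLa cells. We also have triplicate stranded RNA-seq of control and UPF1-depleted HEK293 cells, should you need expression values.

Ordinarily one would pool all listed targets, but entries that ignore UPF1 in your cells could contribute a peak the responsive ones lack. Begin by recalculating each entry's knockdown-to-control ratio from your normalised RNA-seq. Confirm those that rise consistently, starting near twofold and trying neighbouring cutoffs. Treat poorly covered transcripts as unresolved. Next, plot binding separately for the entire list, the confirmed targets and the remainder. Base your description on the confirmed targets, and do not call a peak characteristic of decay targets if it sits mainly in the remainder.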